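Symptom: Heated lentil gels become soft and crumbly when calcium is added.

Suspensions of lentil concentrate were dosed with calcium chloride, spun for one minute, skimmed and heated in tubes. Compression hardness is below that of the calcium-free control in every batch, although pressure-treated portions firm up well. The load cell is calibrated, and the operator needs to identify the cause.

Check for voids before blaming the protein network. Calcium can weakly gel the suspension, trapping air despite spinning. Heat coarsens those bubbles, whereas pressure shrinks them.

Cut and photograph gels from each treatment. Measure their storage modulus, G′, at one frequency within the linear strain range, where voids generally matter less than in compression. If softer gels show larger holes but unchanged G′, suspect defects. If G′ also falls and holes are absent, network weakening is plausible. Holes are only suggestive, so try degassing before adding calcium, then recheck holes and hardness.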